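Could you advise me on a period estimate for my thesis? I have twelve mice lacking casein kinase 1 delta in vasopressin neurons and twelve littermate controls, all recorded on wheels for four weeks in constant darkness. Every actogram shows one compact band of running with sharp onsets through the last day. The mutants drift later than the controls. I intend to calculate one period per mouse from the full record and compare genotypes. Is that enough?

Yes, go ahead. A full-record estimate becomes misleading when a rhythm disappears partway through, because the early cycles can still produce a significant peak. That is a concern with weak clocks, as in mice lacking Bmal1 in vasopressin neurons, which usually retain a faint home-cage rhythm but mostly lose their wheel rhythm within about three weeks. Your animals all have sharp onsets through day 28, so there is no loss for the analysis to conceal.

Run a chi-square periodogram on each mouse, using identical days, bin sizes and search limits, such as 20–28 hours. Take the significant peak as its period. Plot all the individual values, compare genotypes with Welch's t test, and give the mean difference with its 95% confidence interval.

You do not need an additional motion-sensor cohort, since period changes in robustly rhythmic mutants like these generally agree across behavioral assays. Findings on assay effects vary among labs, so confirm that each estimate matches the slope of your own actogram onsets, and name the assay in your thesis.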